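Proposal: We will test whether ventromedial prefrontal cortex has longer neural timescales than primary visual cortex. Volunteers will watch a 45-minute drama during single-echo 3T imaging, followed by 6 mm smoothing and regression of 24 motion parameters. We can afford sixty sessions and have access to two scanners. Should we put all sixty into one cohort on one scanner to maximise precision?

Review: Before allocating sessions, note that the regions differ in measurement quality as well as function. When an estimate depends on that quality, more participants only make the bias more precise. Calcium imaging has this difficulty: animals with fewer recorded neurons can appear to have weaker propagation of activity, purely through sampling.

Your unequal quantity is temporal signal-to-noise ratio (tSNR), which is low beside the sinuses. In smoothed data, low-tSNR voxels there can show longer autocorrelation, even after your motion regression, probably because their noise fluctuates slowly. Sixty sessions could thus give convincing support to your hypothesis for a non-neural reason.

Not every lab finds this relationship, so budget for testing it. I suggest two independent cohorts of thirty, one per scanner. Save voxel means before denoising, and divide by temporal standard deviations to obtain tSNR. Within each cohort, plot decay time against tSNR, and see whether the prefrontal excess survives among matched voxels. Then regress out tSNR separately in each, and make agreement between the residual maps a stated outcome of the project.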